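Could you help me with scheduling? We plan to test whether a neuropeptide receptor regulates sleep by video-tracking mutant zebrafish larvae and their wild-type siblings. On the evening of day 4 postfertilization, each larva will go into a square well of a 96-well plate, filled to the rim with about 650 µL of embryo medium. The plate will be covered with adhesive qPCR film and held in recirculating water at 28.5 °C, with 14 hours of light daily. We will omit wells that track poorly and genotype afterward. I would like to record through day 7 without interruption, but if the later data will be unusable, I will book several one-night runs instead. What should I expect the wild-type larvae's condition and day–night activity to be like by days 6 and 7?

Will the larvae suffocate under the film? This is my main concern, because a brim-full well has no air reserve, and its dissolved oxygen alone is unlikely to last three days. But is the well really gas-tight? The film stops evaporation, whereas a typical polystyrene plate passes oxygen. Each tiny larva has several square centimeters of plastic around it, with recirculating water outside. I would expect that to replenish oxygen, although the level inside may settle below saturation.

Will waste poison them? An unfed larva excretes little relative to 650 µL, and near neutral pH almost all ammonia is in the much less toxic ammonium form. Could the medium concentrate or overheat? The film and bath take care of both.

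Will they starve? The yolk is largely spent by days 5 to 6, but unfed larvae normally remain viable and swim well beyond day 7. Dwindling reserves may reduce daytime movement, but should not erase a rhythm reinforced by 14 hours of daily light.

Does the seal prevent swim bladder inflation? It could in a late developer, since inflation requires reaching the surface, but most larvae have inflated by the evening of day 4.

Would one-night runs be cleaner? I doubt it, because each would be dominated by recovery from handling. Siblings sharing one plate also experience the same gradual changes, and genotyping afterward keeps placement blind.

I would book the uninterrupted run. On days 6 and 7, I expect the wild types to be alive, upright and responsive, with clearly higher activity by day and more sleep at night, perhaps with somewhat lower daytime activity by day 7. I am fairly confident, though less so about the oxygen margin than the rest. My one precaution is to load only larvae with inflated swim bladders.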